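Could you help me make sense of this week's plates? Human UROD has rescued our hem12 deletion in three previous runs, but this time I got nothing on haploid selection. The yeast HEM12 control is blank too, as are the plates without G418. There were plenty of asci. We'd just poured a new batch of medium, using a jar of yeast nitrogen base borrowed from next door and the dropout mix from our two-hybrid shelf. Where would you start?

I'd start with the labels on the dropout mix and nitrogen base. With plenty of asci and even the plates without G418 blank, the medium is the likely culprit, and this run says nothing about UROD. Assuming you use Magic Marker or similar selection, check these in order:

- The mix may lack something your haploids need. Two-hybrid mixes usually omit leucine and tryptophan, and leu2 strains need leucine unless their reporter cassette carries LEU2. The original Magic Marker cassette does, so check your genotype. These mixes also usually contain arginine, which undermines canavanine selection, so remake the plates with your usual mix.
- The nitrogen base may lack ammonium sulfate, leaving no proper nitrogen source if your recipe relied on it. For G418 plates, use 1.7 g/L base without amino acids or ammonium sulfate, plus 1 g/L monosodium glutamate, since ammonium sulfate weakens selection.
- If both labels look right, suspect a preparation slip such as omitted glucose, and repour.

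Reading the labels may settle it in a minute. To confirm, streak a haploid from a successful run on a new plate, a new plate spread with leucine, and an old plate if you have one. Growth restored by leucine identifies the mix. If it grows on the unsupplemented new plate, check that you sporulated the right diploid.

Keep the sporulated cultures at 4 °C. Spores last for weeks, so you can simply replate them.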